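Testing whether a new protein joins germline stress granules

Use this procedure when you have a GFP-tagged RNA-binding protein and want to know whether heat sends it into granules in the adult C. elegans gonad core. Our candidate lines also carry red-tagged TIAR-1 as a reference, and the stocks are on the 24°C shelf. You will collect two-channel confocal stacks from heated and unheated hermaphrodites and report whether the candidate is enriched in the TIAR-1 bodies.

1. **Hatch and raise the experimental animals at 20°C, with ample food.** This step largely decides whether there will be anything to measure. We keep stocks warm to limit silencing, but growth at 24°C takes large core granules from nearly universal to rare. Write down the thermometer reading, and do not substitute a brief cooling of warm-grown adults, which is not known to work.
2. **Confirm that both tags are visible at 20°C.** Replace a fading transgene with a knock-in. CGH-1 staining can also serve as the reference.
3. **Select mid-L4s about two days after plating L1s.** Hold them at 20°C for 18–20 hours more so that the adults match in age.
4. **Submerge sealed, seeded plates at 31°C for three hours.** Keep matching plates at 20°C to reveal any foci the candidate forms without heat.
5. **Collect stacks immediately.** The granules are gone after about four hours of recovery.
6. **Grade the reference channel first.** Sort cores into large, small or no granules, with cutoffs taken from heated and unheated pilot animals raised at 20°C. Omit perinuclear P granules, which exist without stress. Record oocytes on their own because their granules have different requirements.
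7. **Assess overlap only in a responsive batch.** Large granules should appear in most or all heated cores and in no more than about one control in twenty. Oocyte foci and hsp-16.2 induction cannot validate a batch, as both persist after warm growth.
8. **Trace empty cores to their cause before turning up the bath.** Review rearing records, then genotype, since tiar-1 loss also leaves CGH-1 granules in oocytes alone.

If a line can only be grown warm, expect under a tenth of animals to be informative and run a 20°C positive control beside it. This guidance rests on limited evidence. For other stresses or somatic tissues, compare rearing temperatures yourself.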